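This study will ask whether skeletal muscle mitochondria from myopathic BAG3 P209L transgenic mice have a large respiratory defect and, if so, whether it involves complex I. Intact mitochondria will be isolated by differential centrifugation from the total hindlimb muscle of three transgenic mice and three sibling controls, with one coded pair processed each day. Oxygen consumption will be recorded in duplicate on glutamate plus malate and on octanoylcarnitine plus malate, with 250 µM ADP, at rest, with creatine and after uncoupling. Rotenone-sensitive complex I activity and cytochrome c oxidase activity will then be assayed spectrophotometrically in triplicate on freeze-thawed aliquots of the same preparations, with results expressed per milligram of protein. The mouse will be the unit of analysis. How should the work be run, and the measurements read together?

Your mitochondria lose their oxygen supply at death, endure homogenization and then age on ice. They usually stay coupled for a few hours, so waiting is unlikely to create a large defect if you chill immediately, alternate the order within pairs and finish within roughly four hours. Freeze enzyme aliquots straight away and thaw them identically, since membrane disruption lets NADH reach complex I.

In the chamber, they will phosphorylate 250 µM ADP within minutes, using roughly 50 µM of about 200 µM oxygen. That leaves enough, provided you reoxygenate when needed before uncoupling. Take the initial ADP-stimulated slope, and expect creatine to sustain respiration by recycling ADP through mitochondrial creatine kinase.

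Diseased muscle may also contribute aggregated protein to the pellet. Halving the rates would require doubling the protein per mitochondrion, and would lower both enzymes together, so their ratio protects you.

Run it as planned, averaging replicates per mouse and showing all three pairs. Low stimulated and uncoupled respiration with a reduced complex I to cytochrome oxidase ratio implicates complex I. Both substrate mixtures depend on that complex, so the enzyme assays do the localizing. An octanoylcarnitine-only deficit suggests fatty acid oxidation, rescue by uncoupling suggests ATP synthesis or transport, and a proportional fall in everything suggests general damage or lower purity. Similar values argue against a large defect in the mitochondria recovered.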